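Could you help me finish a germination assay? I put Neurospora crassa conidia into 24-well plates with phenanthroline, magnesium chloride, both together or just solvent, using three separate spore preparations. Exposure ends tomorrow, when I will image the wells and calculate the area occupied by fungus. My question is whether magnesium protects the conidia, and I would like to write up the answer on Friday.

Keep those plates after tomorrow's imaging. Magnesium could be sustaining conidia that cannot yet germinate, and area would score them just like dead ones.

Move all cultures into unsupplemented growth medium, gently spinning down and returning loose conidia. Handle the phenanthroline-only wells identically, since they may restart unaided. Reimage after roughly four days, and compare the combined treatment with phenanthroline alone at both readings. Better regrowth counts as protection even if tomorrow shows no difference.

I cannot promise that Neurospora behaves this way. It also spreads quickly, so look daily before crowding hides any gap.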